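When preparation removes different amounts from different samples, it can manufacture a trend. A retina dissected for cell counting loses a variable strip of its margin. Its total count falls, while its average density rises because the lost strip was sparsely populated.

Likewise, a crab's hormone-storing organs become fragile around the molt, when small hormone-rich regions are easily left behind. The resulting drop can resemble secretion. In each case, the completeness of recovery varies unseen.

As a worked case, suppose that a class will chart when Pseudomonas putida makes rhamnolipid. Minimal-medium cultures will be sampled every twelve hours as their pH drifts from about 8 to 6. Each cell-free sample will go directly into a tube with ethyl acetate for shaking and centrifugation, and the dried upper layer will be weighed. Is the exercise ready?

A condition that governs separation changes along with the variable under study, so shifting losses can be mistaken for shifting content. The missing tissue here is the interphase, which probably traps product in protein. At pH 8 it is so heavy that no clear solvent layer separates, and at pH 6 it remains moderate. Early samples may well suffer most, which would make production seem to start late.

Every sample should first be adjusted to pH 3.0 with HCl. Overshoot must be corrected with NaOH, because strong acidity also produces a heavy interphase. Near-complete removal from the water does not guarantee recovery, so the instructor should use HPLC on an early and a late sample to compare the mass in the solvent with the starting mass.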